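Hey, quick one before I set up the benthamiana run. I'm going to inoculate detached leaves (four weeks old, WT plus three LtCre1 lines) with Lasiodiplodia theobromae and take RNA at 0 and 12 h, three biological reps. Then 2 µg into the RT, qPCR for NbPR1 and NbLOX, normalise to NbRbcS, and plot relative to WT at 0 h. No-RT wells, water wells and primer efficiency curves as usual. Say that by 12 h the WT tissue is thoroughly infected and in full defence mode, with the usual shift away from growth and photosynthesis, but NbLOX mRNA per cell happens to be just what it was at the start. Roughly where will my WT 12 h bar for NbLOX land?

Think about what a mesophyll cell goes through in this run. At 0 h it has only just left the plant, and RbcS is among its most abundant messages. Over the next few hours it loses its supply from the stem, senses wounding and fungal attack, and diverts its effort into defence. Turning down photosynthesis genes is part of that response, so RbcS transcription drops and the existing message decays. By 12 h, the cell you describe has the same amount of NbLOX mRNA but considerably less of your reference.

That matters because your bar is the fold change in NbLOX divided by the fold change in NbRbcS. With NbLOX unchanged, halving RbcS gives a bar of 2, and a tenfold fall gives 10. RbcS would have to stay within a few tens of percent of its starting level for the bar to sit near 1, which is unlikely in thoroughly infected tissue. Sampling at opposite ends of the day could add to or partly offset the fall, since RbcS also follows light and the clock.

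Fungal RNA will also make up part of your 2 µg, but it dilutes both plant transcripts equally and cancels in the ratio. The drop in RbcS does not cancel, and your no-RT wells, water wells and efficiency curves would all look fine despite it.

Expect the WT 12 h bar to land well above 1, at a rough estimate of 3 to 10 and possibly higher, looking like NbLOX induction when none occurred. NbPR1 will be inflated by the same factor, and any LtCre1 line with different disease severity will have its own bias. Normalise instead to two plant-specific references such as NbPP2A and NbF-box, after checking their stability in these samples, and add mock-inoculated detached leaves at 12 h to separate infection from detachment and time of day.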